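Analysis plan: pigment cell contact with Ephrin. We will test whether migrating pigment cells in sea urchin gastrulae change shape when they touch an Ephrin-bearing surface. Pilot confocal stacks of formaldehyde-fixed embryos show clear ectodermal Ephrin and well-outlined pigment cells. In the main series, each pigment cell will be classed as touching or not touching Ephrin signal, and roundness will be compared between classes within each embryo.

Contact will be scored in newly fixed embryos. Most Ephrin lies on cytonemes, basal projections up to 15 µm long that routine formaldehyde and methanol lose while leaving convincing ectodermal staining. The pilot stacks could therefore misclassify touching cells as separate.

We will drain live embryos and fix for 20 minutes in cytoskeleton-stabilizing PEM fixative, starting with 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Scoring will begin once phalloidin confirms surviving projections and the pigment cell marker proves compatible. Touching an Ephrin-positive projection will count as contact.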